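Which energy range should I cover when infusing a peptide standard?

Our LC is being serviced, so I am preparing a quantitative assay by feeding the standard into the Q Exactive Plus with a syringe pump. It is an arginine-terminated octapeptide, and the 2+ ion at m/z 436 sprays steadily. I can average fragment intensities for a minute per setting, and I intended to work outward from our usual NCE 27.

The best direct collision energy for short, doubly charged, arginine-ended peptides at this m/z generally sits at 10-12, the very bottom of your instrument's range. Infusion should not change that, since the same ion enters the collision cell. Working outward from NCE 27 would start you near 21, about double the likely answer.

Record 10 first, then step upward by 2 until total fragment intensity is clearly falling. If it never rises, note that the maximum is at the lowest permitted setting. Supporting data are sparse, so recheck in matrix once the LC returns.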